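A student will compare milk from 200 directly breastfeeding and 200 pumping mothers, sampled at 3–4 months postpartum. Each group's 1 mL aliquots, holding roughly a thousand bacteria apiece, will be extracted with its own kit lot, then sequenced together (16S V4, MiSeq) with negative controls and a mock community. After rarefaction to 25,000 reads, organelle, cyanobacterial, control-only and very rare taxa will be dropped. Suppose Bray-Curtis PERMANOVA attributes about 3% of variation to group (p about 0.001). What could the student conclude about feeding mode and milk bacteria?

The student could conclude that the two sets of sequence profiles differ slightly, but could not attribute the difference to feeding mode. Each group has its own kit lot, so feeding mode and reagent contamination are completely confounded.

Extraction reagents carry bacterial DNA, and its amount and composition vary between lots. That would matter little for stool, but a thousand bacteria supply only a few picograms of DNA, or several thousand 16S copies before extraction losses. Even a few hundred contaminating copies could make up a noticeable share of the reads, enough to plausibly explain 3% of the variation. Lot differences could also obscure a real effect. The small p-value offers no protection, because 200 samples per group will detect a consistent reagent difference as readily as a biological one.

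The planned cleanup does not solve this. Dropping control-only taxa leaves every contaminant found in both blanks and milk, while rarefaction and rare-taxon filtering leave abundant contaminants in place. Sequencing together controls for run effects, but the lot difference enters earlier. Nor can lot be added as a covariate, since it is identical to group.

The student should randomize both groups across lots and extraction batches, with blanks for each. If extraction is already done, lot-specific blanks can help identify contaminants, but the convincing test is to re-extract spare aliquots from both groups with one lot and see whether the difference persists.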